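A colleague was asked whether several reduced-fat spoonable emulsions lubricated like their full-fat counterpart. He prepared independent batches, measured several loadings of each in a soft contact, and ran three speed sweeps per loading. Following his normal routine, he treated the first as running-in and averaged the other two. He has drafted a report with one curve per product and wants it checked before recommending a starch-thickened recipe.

The measurements are usable, but the recommendation should wait until the first sweeps are restored. His curves describe only material that has already been sheared. Starch- and gum-stabilized products can lose proportionally more friction than full-fat ones, often mostly between the first two sweeps. His routine could thus remove nearly all of the difference he was asked to find. Adding sweep 1 to the same average would still mix unlike states.

He should calculate three mean curves per product, each using a single sweep number across fresh loadings, and show standard deviations. Products should be compared in three corresponding panels on a logarithmic speed axis, with particular attention to the boundary peak. Each loading's fractional drop there, (μ₁ − μ₃)/μ₁, will show whether the recipes change unequally.

He can also test his assumption from the run log. If the drop occurs only with new pins, conditioning is plausible and the exclusion is defensible. If it recurs on reused pins and varies by product, the samples are probably changing. Pooling requires sweeps that agree within replicate scatter for every product.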